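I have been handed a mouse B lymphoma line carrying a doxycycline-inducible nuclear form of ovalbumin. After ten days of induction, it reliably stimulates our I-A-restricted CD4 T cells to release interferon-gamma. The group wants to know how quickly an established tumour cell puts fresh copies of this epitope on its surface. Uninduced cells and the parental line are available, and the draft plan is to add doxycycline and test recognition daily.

That plan would include the time needed to accumulate protein, which could add days. I need cells already full of antigen whose surface display I can erase. I associate acid washes with class I, but a long, cold exposure also removes class II recognition from human B-lymphoblastoid cells, which then present again.

I will wash fully induced cells in PBS and hold them on ice for 20 minutes in 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1. After neutralising with excess medium and washing, I will reculture them in doxycycline beside untreated cells. Samples taken immediately, through day one and over several days get 10 minutes in 1% paraformaldehyde, 10 minutes in 0.2 M glycine and a wash, so that recovery cannot continue during the assay.

With T cell responses below saturation, recovery is (stripped − parental)/(untreated − parental).

The evidence covers only a few human epitopes, so my mouse line needs a pilot. I want a starting value near zero, good survival in culture, and restored stimulation when I add peptide.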